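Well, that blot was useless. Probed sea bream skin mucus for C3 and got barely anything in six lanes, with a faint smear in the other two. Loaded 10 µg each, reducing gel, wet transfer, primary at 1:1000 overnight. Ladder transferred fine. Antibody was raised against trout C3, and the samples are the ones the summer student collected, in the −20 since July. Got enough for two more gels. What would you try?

I'd first find out whether the antibody recognises sea bream C3, because trout and bream are distant enough that it may not. Degraded mucus is my next suspect, given the smear and storage at −20, followed by too little C3 in 10 µg. Also ask how the student collected it. Cotton and wipes can retain some complement proteins, though that may not apply to bream C3.

Before using more sample, stain the old membrane with Ponceau, although protein blocking may obscure the result. The ladder only shows that transfer worked, so look for distinct sample bands.

On the next gel, run trout plasma and bream plasma at about 0.1 and 0.5 µL each, fresh bream mucus scraped and kept on ice with protease inhibitors, and two old samples at 30 µg. If the student used an absorbent, pass half the fresh mucus through it and load equal volumes of both halves. Stain before blocking, then try the primary at 1:500. Expect chains near 115 and 70 kDa, plus smaller fragments.

If only trout works, you need another antibody or mass spectrometry. If bream plasma and fresh mucus work, the stored samples are the problem, so recollect and keep aliquots at −80. If the absorbed half is much weaker, recollect by scraping or test another material. If both plasmas work but no mucus does, concentrate it by acetone precipitation. If everything is blank, check the secondary and substrate, then whether the primary works on reduced protein.

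Save the last gel until those controls give you a clear band.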